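Six to eight weeks after receiving a heavy dose of a slow calcium indicator in the dentate gyrus, a mouse may be having seizures. The indicator, supplied to report neuronal firing, has made the neurons more excitable, possibly by buffering calcium. In general, a tool acting in living cells may provoke the activity being recorded.

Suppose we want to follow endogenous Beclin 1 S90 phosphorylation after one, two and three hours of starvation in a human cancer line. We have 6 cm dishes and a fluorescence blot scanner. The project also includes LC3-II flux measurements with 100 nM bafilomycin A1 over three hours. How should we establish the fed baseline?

Here the tool is bafilomycin, and the activity is autophagy initiation. Borrowing a treated fed dish from the flux assay would set the baseline too high, understating the whole time course and perhaps concealing its early rise.

Although used as a downstream block, bafilomycin at 100 nM for three hours induces S90 phosphorylation without starvation. Reactive oxygen species are the probable link, since N-acetylcysteine prevents it. Therefore harvest a drug-free fed dish alongside a drug-free starved dish at each time. Normalise phospho-S90 to total Beclin 1 and divide starved by fed. Keep the treated dishes for flux, and report any phosphorylation increase in fed, treated cells separately as a drug effect.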